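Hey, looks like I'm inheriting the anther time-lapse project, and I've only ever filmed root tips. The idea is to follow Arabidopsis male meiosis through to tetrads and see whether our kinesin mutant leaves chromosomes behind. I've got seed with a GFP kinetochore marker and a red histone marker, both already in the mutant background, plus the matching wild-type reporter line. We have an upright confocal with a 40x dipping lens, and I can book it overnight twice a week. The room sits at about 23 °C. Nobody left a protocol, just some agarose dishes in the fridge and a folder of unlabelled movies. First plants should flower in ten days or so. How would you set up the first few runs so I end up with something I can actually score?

I'd film intact anthers in cultured buds, starting with wild type to find conditions that reliably give normal tetrads. Prusicki and colleagues (2019, eLife) describe a method that suits your microscope.

1. Practise dissecting on any flowering plants now, and check the old movies' metadata for settings. Pour fresh dishes of half-strength MS with 1% sucrose and 0.8% agarose at pH 5.8.
2. Keep a bud about 0.4 to 0.6 mm long on a few millimetres of stem, remove the others and lift off one sepal to expose the anthers. Push the stem into the medium, secure it with a drop of barely warm 2% low-melting agarose, cover with sterile water and let it settle for 30 to 60 minutes.
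3. Mount six to eight buds and choose three or four by their histone signal. Prophase takes roughly a day and the divisions only a few hours, so favour late prophase cells with condensing chromosomes.
4. For the first night, take stacks every 10 minutes at 2 µm steps, using 488 and 561 nm at the lowest usable power. Leave room in the stack for drift, and keep an unimaged bud as a control for light damage. Your 23 °C is fine, but log it overnight.
5. Once wild type finishes reliably, move to every 2 to 3 minutes at about 1 µm steps on fewer anthers, since brief lagging is easily missed. Then put both genotypes in each dish.
6. Score blind for kinetochore-bearing chromatin left between the separating groups, time from nuclear envelope breakdown to anaphase I, and micronuclei. Aim for at least five plants per genotype, as cells in one anther aren't independent. Only count a stray green spot if it has red histone signal too, because meiocytes and tetrad spores can carry an autofluorescent green dot that mimics a kinetochore. It may not show in every setup, so check a non-transgenic bud at your settings.

Use plenty of water, because evaporation can ruin a night, and sow more seed every fortnight. Fix spare inflorescences in 3:1 ethanol:acetic acid too, since DAPI spreads will confirm laggards and give you numbers if filming is slow.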